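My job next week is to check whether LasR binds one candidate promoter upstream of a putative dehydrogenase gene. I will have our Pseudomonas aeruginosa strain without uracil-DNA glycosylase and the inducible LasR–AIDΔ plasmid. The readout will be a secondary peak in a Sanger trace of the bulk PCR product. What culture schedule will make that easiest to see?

My instinct is to keep passaging all week and let the edits pile up, but that would work against me. With our strain and construct, the edited share of target promoters is largest around 24 h and shrinks with longer induction. A small secondary peak could sink into the baseline while I waited. I need just two 12 h rounds of culture. I'll induce on Monday at 8 a.m., dilute fivefold into fresh inducing medium at 8 p.m., and spin down the cells for PCR on Tuesday at 8 a.m.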